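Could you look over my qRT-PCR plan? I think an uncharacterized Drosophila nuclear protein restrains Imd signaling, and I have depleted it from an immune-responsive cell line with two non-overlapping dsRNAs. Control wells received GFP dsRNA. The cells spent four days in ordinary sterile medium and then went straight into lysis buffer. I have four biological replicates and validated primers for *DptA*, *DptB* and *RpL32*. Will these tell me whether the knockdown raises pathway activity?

Go ahead with the Diptericin primers you have. Your cells received no immune stimulus, so these transcripts should be far from full induction, where they are sensitive reporters of lost repression.

The time to distrust them is six hours after a strong infection, such as *Providencia rettgeri* injected into flies. Diptericins can then miss the loss of a negative regulator that *Attacin D* reveals, possibly because they are already maximally induced. Depending on the stimulus, Toll input to a transcript can also hide a repressor of Relish-only transcription. Neither concern calls for changing an assay of resting cells.

For each sample, subtract the *RpL32* Ct from the Diptericin Ct. Subtract the mean of that difference in the GFP controls to get ΔΔCt, and report 2^(−ΔΔCt). Verify depletion of your target. A reproducible rise with both dsRNAs supports a role in restraining basal Imd output.

Results with these readouts vary among labs, so check yours with a known derepressing treatment, such as Pickle depletion, before relying on a negative answer.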